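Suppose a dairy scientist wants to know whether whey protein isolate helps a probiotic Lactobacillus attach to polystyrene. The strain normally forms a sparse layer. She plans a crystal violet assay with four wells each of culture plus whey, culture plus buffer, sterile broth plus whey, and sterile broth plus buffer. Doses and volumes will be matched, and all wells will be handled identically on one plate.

Question 1. What should she examine first when the plate has been read?

She should see whether either sterile group has a clearly higher raw absorbance than the culture with the same addition. This happens with PLL lectins and Photorhabdus laumondii TT01, which also attaches weakly. Whey and lactobacilli are a different pairing and might or might not show it.

Question 2. If sterile broth with whey is darker than culture with whey, why not subtract it anyway?

The answer would be negative attachment, which is impossible. The sterile well therefore cannot be measuring the background present in the culture. If it is also darker than sterile broth with buffer, subtraction could erase a real increase or make whey seem to prevent attachment. Setting negatives to zero leaves the blank just as invalid.

Question 3. How can she then address her question?

One reasonable route is to compare unsubtracted whey cultures with unsubtracted buffer cultures. She should tabulate the sterile readings separately so that readers can judge the interference and, if the cultures match, conclude that whey produced no detectable change in staining.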